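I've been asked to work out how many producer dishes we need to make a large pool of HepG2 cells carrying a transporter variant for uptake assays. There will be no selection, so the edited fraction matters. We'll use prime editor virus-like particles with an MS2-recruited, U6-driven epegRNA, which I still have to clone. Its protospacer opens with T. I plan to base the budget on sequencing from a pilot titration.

The dish count depends on potency, so I have to settle the spacer first. If I tack on a G for U6 out of habit, it will probably mismatch, and at some targets that costs around three- to fivefold in editing. I could end up budgeting a large production run to compensate for one base.

I'll make the plain 20-mer my starting design and leave its T alone. Since I can't predict the penalty at this locus, the pilot will also include the G-extended 21-mer and a 20-mer with G in place of T. Evidence that this swap matches the native spacer is thin, so it has to earn its place. I'll check each plasmid map for an unintended leading G.

All three get the same production and concentration, in parallel, followed by replicate titrations at equal volumes. From DNA taken at 72 hours, I'll compare the share of aligned reads that are correct and indel-free, below saturation.

Unless the 21-mer wins by more than replicate scatter, I'll calculate the dishes from the better 20-mer's dose curve.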